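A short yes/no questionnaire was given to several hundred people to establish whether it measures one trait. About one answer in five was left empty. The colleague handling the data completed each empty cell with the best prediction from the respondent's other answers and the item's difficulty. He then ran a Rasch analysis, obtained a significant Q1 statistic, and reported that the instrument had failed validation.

That verdict does not follow, because the preparation alone could have produced it. The model says that the chance of a yes climbs gradually with the trait, whereas best predictions jump from no to yes at a threshold. New parameter estimates cannot hide the jump. A nominal 5% test can then reject a sound instrument much or most of the time, however randomly the omissions arose.

The analysis should be repeated with the cells left empty, using marginal maximum likelihood, and the fit cross-checked among respondents who omitted nothing. Should a completed table be required, compute p = 1/(1 + exp(δ − θ)) from difficulty δ and ability θ, and record yes when a uniform random number between 0 and 1 falls below p. Do this only for people who answered over half the items, and report difficulties from the unfilled data.

Both approaches bring false rejection much closer to 5%. Evidence beyond short binary scales is thin, so check by passing simulated Rasch data with similar omissions through the same procedure.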